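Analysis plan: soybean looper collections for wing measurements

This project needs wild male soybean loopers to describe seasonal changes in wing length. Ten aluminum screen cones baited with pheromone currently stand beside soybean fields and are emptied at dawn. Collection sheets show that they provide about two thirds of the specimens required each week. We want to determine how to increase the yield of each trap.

Building bigger cones is the natural first move, but they would remain dim against foliage. Brightness appears to help corn earworm males locate pheromone traps at night. We cannot assume loopers respond alike, so we will test it.

Five traps will have white cheesecloth fastened around cone and collector, with openings unobstructed. Each will trade positions nightly with an identically baited bare partner. We will compare counts and each trap's percentage of its pair's nightly catch. Gains vary widely even in earworms, so only a consistent local advantage will justify wrapping all ten.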